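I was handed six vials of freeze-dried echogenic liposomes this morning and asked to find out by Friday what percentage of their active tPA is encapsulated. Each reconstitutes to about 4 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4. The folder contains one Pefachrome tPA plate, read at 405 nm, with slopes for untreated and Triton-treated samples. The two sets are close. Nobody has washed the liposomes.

These slopes arise whenever peptide meets active tPA, and in this kind of liposome that can include enclosed enzyme. The untreated wells may already show nearly everything. If I subtract them from the lysed wells, I could report zero for a batch that is properly loaded.

I need something that distinguishes inside from outside. PAI-1 is a protein, so enclosed tPA is shielded from it. Here is what I will do.

1. I will make four tubes of equal final volume, with buffer in A, PAI-1 in B, Triton in C, and both in D. Matched free tPA gets the same treatments.
2. Triton goes in first, at 0.5%, followed by a threefold molar excess of active PAI-1 over total tPA. Each gets five minutes at room temperature.
3. I will dilute 40-fold, then serially, in buffer with 1 mg/mL BSA.
4. I will mix 100 µL with 100 µL of 2 mM substrate and take blank-corrected initial slopes at 405 nm, keeping dilutions where rate tracks concentration.
5. I will report **100 × B/A** as the enclosed percentage, alongside the background, 100 × D/C, which should be a few percent.

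Above all, I must not discard B as a failed inhibitor control. Activity that survives PAI-1 and vanishes when detergent comes first is exactly what I was asked to measure. To trust it, I need free tPA almost fully inhibited, D well below B, and B on a plateau as I raise PAI-1.

The evidence for this rests on one formulation, and labs disagree about how much lysis adds. I will therefore compare C with A after correcting for Triton's effect on free tPA. If corrected C is clearly higher, B/A may read low, and I will use that C in 100 × [1 − (A − B)/C].

Simply pelleting would overcount, because surface-bound enzyme comes down too. My report will also say that protection shows shielding without proving a location in the lumen.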